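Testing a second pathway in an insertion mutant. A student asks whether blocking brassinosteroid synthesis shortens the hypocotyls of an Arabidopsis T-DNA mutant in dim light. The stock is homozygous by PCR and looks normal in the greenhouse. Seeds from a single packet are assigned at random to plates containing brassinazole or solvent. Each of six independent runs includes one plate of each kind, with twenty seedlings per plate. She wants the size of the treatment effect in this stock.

Comparisons between plants sharing an insertion can mislead when the groups descend from different founders. Each cross or single-plant selection may fix a different rearrangement beside the insertion without changing the PCR bands, and each line then needs its own structural check. Here both groups are drawn at random from one packet, with no breeding between allocation and measurement. Any structural variant is equally likely to enter either group. The ordinary treatment comparison is valid, and no sequencing is needed.

1. Grow each pair of plates together, with equal solvent concentrations and randomised shelf positions. Record germination so that any difference in which seedlings reach measurement is visible.
2. Photograph the plates at the same age, with a scale, and measure the hypocotyls from coded images. Apply the same exclusion rules to both treatments.
3. Average the lengths within each plate. Seedlings on a plate share their medium and surroundings, so the plate is the experimental unit.
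4. For each run, subtract the solvent mean from the brassinazole mean. This gives six differences and removes variation common to a run.
5. Plot the differences to look for gross outliers, then calculate their mean, m, and standard deviation, s. The standard error is s/√6.
6. Report m with its 95% confidence interval, m ± 2.571 × s/√6. If a test is wanted, compare t = m/(s/√6) with the t distribution on five degrees of freedom. Give the solvent mean as well, so readers can judge the relative size of the change.

An interval lying wholly below zero supports the conclusion that brassinazole shortens hypocotyls in this stock under dim light. If the interval includes zero, its limits show which effect sizes remain compatible with the data. Either outcome can be reported as it stands.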